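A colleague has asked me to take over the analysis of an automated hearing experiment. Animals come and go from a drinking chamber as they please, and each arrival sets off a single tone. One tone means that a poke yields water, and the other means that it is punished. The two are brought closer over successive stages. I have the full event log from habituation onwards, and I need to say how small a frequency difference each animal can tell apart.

What does a missing poke mean here? It could be a refusal, or the animal might never have come to drink. Treating both alike drives hit and false-alarm rates towards one, so sensitivity looks lower and the threshold higher. Deciding which visits count therefore comes first.

Duration is my best clue. I'll draw histograms of safe visits from before conditioning, one for those with pokes and one for those without. Casual visits should pile up at very short times, well apart from drinking. If they don't form a clear peak, I have no grounds for filtering. If they do, I'll choose a boundary that takes in that peak and hardly any pokes. It has to come from this apparatus, and I must settle it before computing sensitivity.

Everything below the boundary goes, irrespective of tone or outcome. Everything above stays, including visits with no poke.

Next comes the arithmetic for each animal and stage. I add 0.5 to the number of pokeless visits and divide by the number of visits plus 1. Punished visits give H, and safe visits from those same days give F. Applying the inverse normal cumulative distribution, z, gives d′ = z(H) − z(F), and I interpolate to the frequency difference where d′ is 1. The criterion, −[z(H) + z(F)]/2, will tell me whether animals grow warier as the tones converge.

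I can't treat the filtered answer as the truth, though. An animal that recognises the punished tone and bolts also makes a short visit. I'll report both versions, rerun with neighbouring boundaries, and check whether punished visits are excluded disproportionately. I want to see mainly fewer false alarms. A collapse in hits would make me doubt the filter.

Two checks remain. I'll compare poke latencies, since hesitation on punished visits suggests that the animal heard a difference. I'll also look for an easy stage after the hardest, or request one, to see whether performance comes back.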